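A plant biologist who sees a PCR product of the spliced size naturally assumes that spliced RNA was present. Yet for the bZIP60 message, entirely unspliced template gives a small peak there, probably because hairpins disturb copying. Amplifying genomic DNA exposes the artifact. A method that works by reacting with molecules can generate the very forms it appears to discover.

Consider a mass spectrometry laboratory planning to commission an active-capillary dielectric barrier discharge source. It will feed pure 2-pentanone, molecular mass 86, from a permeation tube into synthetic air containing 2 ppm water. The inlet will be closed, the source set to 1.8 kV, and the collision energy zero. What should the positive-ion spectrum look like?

Ionisation is also a reaction, so a pure input need not give a single output. The ketone is the unspliced template, the discharge is the PCR, and unexpected peaks could be misread as contamination.

The analogy cannot tell us their size. Here they dominate, so subtracting a small background, as the biologist does, will not serve. Expect a strong m/z 45, with little protonated ketone at 87. Nor will the NO⁺ adduct at 116 take over. Very dry air furnishes a proton donor at m/z 29, probably N₂H⁺, which would release over 300 kJ/mol on transfer. The result resembles a collision-induced spectrum of 87.

To see the intact molecule, route three quarters of the air through pure water and let it settle for at least eight minutes. Mainly 87 and its hydrate should then appear.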